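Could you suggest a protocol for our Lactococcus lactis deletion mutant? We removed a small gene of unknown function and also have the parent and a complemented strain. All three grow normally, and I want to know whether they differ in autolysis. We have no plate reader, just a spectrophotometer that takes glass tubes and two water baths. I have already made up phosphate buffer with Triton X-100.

Make some buffer without Triton too, because your main comparison should be plain buffer at 37 °C. Triton permeabilizes membranes and can erase a difference that depends on them. Omitting it at 30 °C often leaves too little lysis to compare, so use warmth to speed things up.

1. Grow three independent cultures per strain to an OD600 near 0.6.
2. Pellet them, wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7.
3. Divide each among four tubes, with and without 0.05% Triton in baths at 30 °C and 37 °C. If rack space runs out, keep the 37 °C pair.
4. Mix and read every 15 minutes, returning tubes promptly and continuing longer if little happens.
5. Calculate percentage lysis as 100 × (1 − ODt/OD0), using blank-corrected current and starting readings.

Compare strains within each condition against the scatter between cultures, and repeat another day. A gap confined to plain buffer hints at a membrane change, whereas one surviving Triton favors hydrolases or the wall. Attribute either to your gene only if complementation restores parental behavior.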